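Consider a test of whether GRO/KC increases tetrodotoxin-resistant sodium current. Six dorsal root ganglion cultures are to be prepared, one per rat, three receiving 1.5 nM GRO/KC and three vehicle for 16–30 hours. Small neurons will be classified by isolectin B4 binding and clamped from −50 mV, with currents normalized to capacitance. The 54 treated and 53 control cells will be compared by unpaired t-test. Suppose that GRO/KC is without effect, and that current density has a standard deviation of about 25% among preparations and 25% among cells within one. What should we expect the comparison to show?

Let's ask what moves our readout when GRO/KC does nothing. Holding at −50 mV leaves mostly Nav1.8 current, and dividing by capacitance corrects for size, but each cell still carries its preparation's offset. Since each rat supplies only one treatment, those offsets can look exactly like a drug effect.

How large is that? We have about 18 cells per rat, but only three rats per group. The true standard error of the difference is roughly the square root of 2 × (25²/3 + 25²/54), or 21%. The t-test treats all 107 cells as independent and estimates only about 6%. It will therefore call any difference above roughly 12% significant, which chance produces more than half the time. Uneven cell numbers would worsen this, and sorting by isolectin B4 won't remove a shared offset.

So we should expect a spurious difference, typically around 15% and equally likely in either direction, with roughly a 55% chance of p < 0.05. We should instead analyse the six preparation means or use a mixed model, accepting low power. Better still, we can split each rat's culture between GRO/KC and vehicle and compare within rats, so the preparation offsets cancel.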